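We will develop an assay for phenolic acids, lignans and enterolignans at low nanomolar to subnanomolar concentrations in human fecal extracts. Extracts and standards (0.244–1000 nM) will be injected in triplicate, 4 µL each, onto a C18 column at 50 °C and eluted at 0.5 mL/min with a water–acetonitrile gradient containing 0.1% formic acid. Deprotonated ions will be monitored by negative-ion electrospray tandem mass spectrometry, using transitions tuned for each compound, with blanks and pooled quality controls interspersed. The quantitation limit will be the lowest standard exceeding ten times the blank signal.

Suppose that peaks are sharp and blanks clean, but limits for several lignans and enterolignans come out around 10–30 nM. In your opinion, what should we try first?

Sharp peaks and clean blanks point towards weak ion production. At 10 nM you inject 40 fmol, roughly 12 pg, which a modern triple quadrupole should measure easily for a compound that ionises well.

Compare that with your additive. Formic acid at 0.1% is about 26 mM and pH 2.7, whereas the analyte, diluted into a peak of roughly 40 µL, is around 1 nM. Lignan phenols have pKa values near 10, so they compete poorly for negative charge against a ten-millionfold excess of a much stronger acid. Phenolic acids, with pKa values near 4–5, cope better. Suppression of tenfold or more is plausible, which is the scale of your shortfall.

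Fecal matrix can also suppress signals, but it cannot explain poor limits in clean standards. Doubling the injection would gain only about twofold, when you need 10–100-fold.

I would first replace the formic acid in both solvents with dilute acetic acid, about 0.01–0.05%. Flush thoroughly and compare the same low standards under both conditions, including an additive-free run. Expect substantially stronger lignan signals, although subnanomolar limits need confirming. Check the early phenolic acids, whose retention and peak shape may suffer with less acid, then retune the source and verify the limits in extract.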